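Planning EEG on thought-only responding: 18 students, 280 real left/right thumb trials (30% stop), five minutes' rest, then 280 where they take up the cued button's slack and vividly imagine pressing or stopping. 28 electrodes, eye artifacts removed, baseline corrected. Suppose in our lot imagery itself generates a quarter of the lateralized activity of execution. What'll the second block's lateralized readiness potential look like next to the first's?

Let's write down what survives the subtraction. We take the voltage over motor cortex opposite the cued hand, subtract the same-side voltage, and average across hands. Anything unrelated to the cued side largely cancels, while anything that follows it stays. To get a quarter-sized trace, we need imagery to be the only lateralized motor event in block two.

But our students take up the cued button's slack. That is a real, voluntary movement of the cued thumb, with a motor command and sensory feedback, even if the switch never closes. It follows the cue and changes sides with it, so the subtraction preserves it. Neither eye correction nor a pre-cue baseline removes it. Stray twitches during imagery might add only a little, but here we are instructing movement on every trial.

Would such a light movement matter? The lateralized readiness potential largely reflects selecting and launching a hand's response and depends only weakly on force. A gentle press can therefore generate much of the usual signal, easily rivalling or exceeding our assumed 25%. An empty button log would give no reassurance.

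We also always run imagery second, so practice and fatigue could shrink or delay the waveform. That is probably a smaller effect, and we cannot count on it to offset the movement.

So we should expect a clear potential of the same polarity, substantially larger than a quarter of the first block's and possibly approaching it, although the exact ratio needs measuring. It would make imagery look misleadingly like execution. To isolate imagery, we should drop the slack instruction, rest both thumbs fully supported, and record EMG from both in each block, rejecting imagery trials with muscle activity. Then we would expect something near a quarter.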